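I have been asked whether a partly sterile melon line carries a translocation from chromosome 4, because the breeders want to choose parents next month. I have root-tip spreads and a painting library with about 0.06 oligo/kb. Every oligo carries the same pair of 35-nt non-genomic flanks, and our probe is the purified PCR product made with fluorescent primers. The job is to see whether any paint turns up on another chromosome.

I should co-hybridize the probe with four secondary oligos, labelled at both ends with the primers' dye: both flank sequences and both reverse complements. A small translocated piece could be too dim to see with primer labels alone, and I would wrongly call the line normal. Both PCR strands bind the chromosome, so two secondaries would leave half the flanks empty. Four raise the ceiling from three dyes per strand to five. They can pair in solution, but should still paint more brightly. I will denature them with the probe and apply everything together.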